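Co-purification should tell us whether two proteins assemble: catch one by its tag, and see whether the other follows. But tag the bacterial shell proteins CcmK3 and CcmK4 at their C-termini, and little follows. Cleavage probably contributes, though the explanation is incomplete. Moving CcmK4's tag strengthens the signal.

Or take a probe that crosslinks to the RNA it recognises. Give it a capture tag beforehand, and it collects bystanders too, probably through weak binding by the tag or linker. Either way, the tagging scheme shapes the answer.

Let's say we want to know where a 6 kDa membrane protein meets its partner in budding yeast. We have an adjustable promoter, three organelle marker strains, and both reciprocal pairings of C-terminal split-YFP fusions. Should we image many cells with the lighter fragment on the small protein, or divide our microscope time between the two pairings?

Both fragments are bigger than our protein. They could cost it a real destination, as the shell proteins lose signal, or give it a spurious one, as the probe gains bystanders. Counting more cells would only make us surer of a distorted map.

In leaves, reciprocal pairings can both fluoresce yet report different organelles, probably because targeting signals get covered. In yeast we should suspect this and check, so divide the time. Put both pairings into all three marker strains. Then tag the small protein's N-terminus, compare low and higher expression, and exclude no organelle on one configuration's evidence.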